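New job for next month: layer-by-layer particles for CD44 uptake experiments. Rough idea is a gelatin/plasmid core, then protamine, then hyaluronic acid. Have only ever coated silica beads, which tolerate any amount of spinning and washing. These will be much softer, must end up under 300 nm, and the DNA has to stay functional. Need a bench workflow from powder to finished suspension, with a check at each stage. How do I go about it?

I'd titrate each layer in and avoid pelleting. Dissolve type A gelatin at 3 mg/mL in water at 55 °C, filter and cool to 37 °C, since hot mixing gives oversized cores. Vortex with equal volumes of 100 µg/mL plasmid, also at 37 °C, adjusting the ratio for negative cores below 200 nm, so protamine can bind.

Protamine can disrupt these cores, so first stabilize them with four cycles of 30 minutes at 55 °C and 5 minutes on ice.

Add cores to protamine, trying 0.5 to 6 µg per µg DNA, and check for positive zeta after 15 minutes and steady size over several days. Add these to excess hyaluronic acid (around 100 kDa, 5 to 20 µg per µg DNA), aiming for −20 to −30 mV and under 300 nm. If they clump, dilute further before coating.

Dialyze using a 1,000 kDa membrane, since free hyaluronic acid competes for CD44. Finally, check size in medium, DNA integrity after heparin and proteinase K release, and expression by transfection.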